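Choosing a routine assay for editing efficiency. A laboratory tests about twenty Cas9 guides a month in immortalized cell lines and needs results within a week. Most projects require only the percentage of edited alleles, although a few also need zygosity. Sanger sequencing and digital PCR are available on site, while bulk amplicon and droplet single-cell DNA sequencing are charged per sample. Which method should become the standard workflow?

Sanger sequencing with trace deconvolution, using ICE or TIDE, should be the standard. It reports the percentage of edited alleles, needs only ordinary primers and fits within a week on site.

A practical workflow is as follows.

1. Order primers with the guides. Aim for a 500 to 800 bp product, with the sequencing primer 150 to 300 bp from the cut, and test the PCR in advance.
2. Harvest 48 to 72 hours after RNP delivery, or about 72 hours after plasmid transfection. Include a proven guide to distinguish poor delivery from poor guides.
3. Amplify edited and parental DNA together, confirm a single band, then purify and sequence. The control must come from the same line, since its variants affect the fit.
4. Analyze on day five or six, recording both total indels and frameshifts. Accept fits with an R² of about 0.9 or higher, and sequence from the other side if the fit is poor.

Sanger is unreliable below roughly 5% editing and misses deletions that remove a primer site. Guides within a few points of each other should be treated as tied.

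For projects needing zygosity, the usual route is to isolate clones and sequence them, which adds several weeks. Immortalized lines are often aneuploid, so establish the target's copy number before interpreting allele ratios. Digital PCR is useful here, and also for checking whether an apparently homozygous clone hides a large deletion. It is a poor default because each new cut site generally needs its own probe, although it suits targets measured repeatedly.

Bulk amplicon sequencing is worth paying for when editing is low, traces are too complex or exact alleles matter, but it cannot show which alleles share a cell. Reserve droplet single-cell sequencing for projects that need zygosity or combinations of edits measured directly in an uncloned pool, allowing extra time for panel design.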